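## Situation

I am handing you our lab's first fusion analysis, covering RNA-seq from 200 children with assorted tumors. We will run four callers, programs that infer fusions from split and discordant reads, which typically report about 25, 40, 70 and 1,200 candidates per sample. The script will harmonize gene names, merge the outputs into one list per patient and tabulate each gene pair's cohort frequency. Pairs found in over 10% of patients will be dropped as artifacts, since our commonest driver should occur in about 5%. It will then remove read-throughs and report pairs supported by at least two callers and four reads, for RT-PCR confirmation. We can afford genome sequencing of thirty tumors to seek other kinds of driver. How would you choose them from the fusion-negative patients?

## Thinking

Before picking thirty, I need to know what separates a fusion-negative patient from a positive one, apart from lacking a fusion. Poor RNA or shallow sequencing could, but nothing here suggests either, and four reads is a modest threshold. Requiring two callers will lose an occasional true event, which is a reasonable price. Read-through removal mostly affects neighbouring genes. None of these obviously empties a whole diagnostic group.

The frequency filter could, because it makes each child's result depend on calls in everyone else. A 10% cutoff looks safe for a 5% driver, but the 5% describes true fusions, while the script counts the merged list before any evidence requirement. That list is dominated by the caller reporting 1,200 candidates per sample, most of them presumably false.

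The commonest driver should occur in about ten children. Just eleven more with a stray call for that pair would take it to 21 of 200, and it would vanish from everyone, including children with four callers and hundreds of reads behind it. Would noise hit that particular pair? Uniformly random pairing would rarely do so. But misalignment recurs at the same genes, and a few reads from a highly expressed fusion can leak between multiplexed libraries. A permissive caller is the one most likely to report them.

The later two-caller rule cannot restore a deleted pair, and RT-PCR tests only survivors. So children with ordinary fusion drivers could enter the negative pool unnoticed and use up perhaps a third of the genomes. I am sure the script permits this, though I cannot know whether it will happen in these data.

The repair costs almost nothing. I would apply the two-caller and four-read requirements within each patient first, then calculate cohort frequencies and apply the 10% cutoff. Widespread, well-supported artifacts would still go, and any rescued pairs would join the planned RT-PCR.

Only then would I choose the thirty, from patients who remain negative, favouring those with no known driver and good tumor content, spread across the diagnoses.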